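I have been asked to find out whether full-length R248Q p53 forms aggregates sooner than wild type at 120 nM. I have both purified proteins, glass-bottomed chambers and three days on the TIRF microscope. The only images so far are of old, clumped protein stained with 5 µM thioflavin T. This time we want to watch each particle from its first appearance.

A dye that is present while protein assembles can take part in the reaction. For dilute p53, 10 µM thioflavin T is enough to hold aggregation back, possibly by binding the assembling species. Our 5 µM recipe only had to label finished clumps, so I cannot assume it is harmless here.

I will give both variants 1 µM, which should reveal particles while leaving assembly essentially alone. I will filter the stock first and then measure its concentration by absorbance.

Since no safe ceiling is established, I also need reactions grown in 0, 0.5, 1, 5 and 10 µM. At the end I will top them all up to 10 µM and image promptly, so brighter staining cannot disguise lost aggregates. The lowest dose that works live and matches the zero-dye counts, areas and intensities will be my choice.

If spots are faint, I will average about fifty 50 ms frames and bandpass filter them before considering more dye. I will revisit fixed fields across all three days, because the variants may take many hours to separate.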